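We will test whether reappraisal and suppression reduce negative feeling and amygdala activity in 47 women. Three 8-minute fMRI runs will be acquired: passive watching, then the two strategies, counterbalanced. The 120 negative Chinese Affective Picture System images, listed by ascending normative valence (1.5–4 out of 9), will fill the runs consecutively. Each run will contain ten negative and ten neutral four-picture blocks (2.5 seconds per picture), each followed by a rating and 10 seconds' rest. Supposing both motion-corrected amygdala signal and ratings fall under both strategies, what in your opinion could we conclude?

The picture allocation decides what this result can mean. Each run takes 40 negative pictures from a list sorted by ascending valence, and lower scores mean more unpleasant. Passive watching always comes first, so it receives the 40 worst pictures, while the strategies receive the middle and mildest thirds.

Could that difference be too small to matter? The range from 1.5 to 4 runs from highly distressing to mildly unpleasant. With a roughly even spread, the strategy sets would be about 0.8 and 1.7 points milder than the passive set, which is comparable to a plausible regulation effect. They would probably be less arousing too. Ratings and amygdala signal should therefore fall even if the women ignored the instructions, and habituation after the first run pushes the same way. Counterbalancing the two strategies leaves this baseline untouched, and subtracting neutral blocks cannot equate the negative sets.

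Before scanning, build three sets matched on valence, arousal and content, rotate them across conditions, and counterbalance all three runs. As designed, you could not conclude that either strategy reduced negative feeling or amygdala activity.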